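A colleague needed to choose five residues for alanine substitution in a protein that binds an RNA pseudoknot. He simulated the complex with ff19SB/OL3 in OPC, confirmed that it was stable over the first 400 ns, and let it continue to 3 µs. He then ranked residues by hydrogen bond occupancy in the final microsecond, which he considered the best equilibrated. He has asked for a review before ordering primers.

The primers should wait, because stability was checked in one window and the ranking taken from another. OPC can hold a complex for 500 ns and later disrupt its interface or an intricate RNA fold. If that happened here, important residues would rank low merely because their partners had drifted away.

He should first plot each interface contact and pseudoknot tertiary contact across all 3 µs, with separate RMSD traces for protein and RNA. He should then run ff14SB/OL3 in SPC/E with matching ions, bringing both setups to about four replicas and extending them from 500 ns to equal length. Occupancies should be compared under strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) definitions in turn. Switching to polarizable O3P is no remedy, as it can disorganize the protein itself.

Residues that rank highly in both setups are the best candidates. Those that disagree remain uncertain, since interface loss in OPC is thinly documented and the tighter SPC/E interface is not necessarily correct.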